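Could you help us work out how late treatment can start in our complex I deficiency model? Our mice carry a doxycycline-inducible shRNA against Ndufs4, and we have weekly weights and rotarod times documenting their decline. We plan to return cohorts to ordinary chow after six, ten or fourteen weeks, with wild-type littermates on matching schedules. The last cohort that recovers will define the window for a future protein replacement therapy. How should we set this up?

Your window must reflect protein replacement, but changing chow also removes doxycycline, which inhibits mitochondrial translation and may selectively harm deficient mice. Wild-type littermates cannot reveal that.

At each starting time, randomize knockdown mice to empty AAV or AAV carrying shRNA-resistant Ndufs4, piloted to give near-normal expression. Keep both on unchanged doxycycline, and define the window by their difference. Retain the ordinary-chow cohorts for comparison.

Evidence for this drug sensitivity is thin and varies between labs, so measure brain NDUFS4 soon after withdrawal. Recovery that precedes the protein's return suggests drug relief.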